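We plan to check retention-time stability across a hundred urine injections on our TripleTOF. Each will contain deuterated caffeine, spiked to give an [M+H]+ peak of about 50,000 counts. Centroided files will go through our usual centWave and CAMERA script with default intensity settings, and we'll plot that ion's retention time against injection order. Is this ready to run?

Dietary caffeine might seem a problem, but the deuterium label separates your standard by mass. Your script does impose a fixed intensity floor, and any such floor loses real signals at the weak end. That matters when the answer depends on them. On centroided TripleTOF data, the default prefilter can remove most adducts and fragments, leaving CAMERA unable to infer masses from the surviving protonated ions.

That may well happen in your files, but it cannot change your plot. You already know the compound's mass, and you need only one ion, about five hundred times above the floor of 100. Run the script unchanged, select that feature by its m/z, and plot its uncorrected retention times.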